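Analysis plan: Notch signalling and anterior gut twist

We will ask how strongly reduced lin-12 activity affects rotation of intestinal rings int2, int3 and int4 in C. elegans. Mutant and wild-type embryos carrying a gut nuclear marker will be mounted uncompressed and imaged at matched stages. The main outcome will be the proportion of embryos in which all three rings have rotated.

We will validate the readout before the main comparison. Dorsal and ventral nuclei are the customary sign of rotation, but they also occur in defective rings of unc-6, unc-40 and madd-2 embryos. Neither the size of that problem nor its relevance to Notch mutants is settled. If present here, it would make us underestimate the defect.

We will add a membrane reporter and image about 20 mutants and 20 controls at 393–441 minutes, using the planned mount. Each ring will be scored blind in two separate passes through the same stacks. One pass will use nuclei, and the other will use cell boundaries relative to the dorsal and ventral midlines in transverse projections. Most controls must show three rotated rings before we compare the passes.

Direction will be a separate outcome, obtained by tracking left and right cells at lower illumination from before rotation. We will require unbroken tracks and consistently clockwise wild-type int2, viewed from the front.

If the passes agree, including for unrotated rings, the main analysis will use nuclei. If defective rings often pass the nuclear test, it will use membranes.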